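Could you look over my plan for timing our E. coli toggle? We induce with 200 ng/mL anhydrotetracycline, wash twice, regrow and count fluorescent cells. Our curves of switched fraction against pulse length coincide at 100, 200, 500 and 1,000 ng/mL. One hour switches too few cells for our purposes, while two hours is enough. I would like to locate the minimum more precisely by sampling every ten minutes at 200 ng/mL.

Your timing curves coincide across a tenfold concentration range, which settles the choice of dose. A series at one concentration overstates the minimum when extra inducer would flip cells faster, as can happen with a dose chosen for continuous induction. Your switching speed has already plateaued, so go ahead at 200 ng/mL. Sample every ten minutes from 60 to 120 minutes, wash and regrow as before, and take the earliest pulse that meets your target. Report it with the concentration, switched fraction and time since washout.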